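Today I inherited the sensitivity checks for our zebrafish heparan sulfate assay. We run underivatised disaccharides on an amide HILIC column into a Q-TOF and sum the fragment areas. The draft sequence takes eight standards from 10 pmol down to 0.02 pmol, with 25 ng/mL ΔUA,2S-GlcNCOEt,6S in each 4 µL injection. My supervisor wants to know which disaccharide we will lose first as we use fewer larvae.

My instinct says the trisulfated one, since it sheds sulfate and forms adducts. But each injection carries about 0.17 pmol of internal standard, over eight times my bottom calibrant. Even modest background from it could bury its closest match, ΔUA,2S-GlcNAc,6S. Needing around ten times more of that analyte is plausible, though neither the size nor the cause is well established.

I will therefore reorder the sequence. Solvent goes first, then six blanks holding only the usual spike, then blanks with a quarter and twice as much. I will examine all eight channels for peaks that grow with the spike, and keep the lowest spike with repeatable areas.

Calibrants will follow in ascending order, with extra points below 0.25 pmol. Before subtracting anything, I will plot analyte-to-standard area ratios and look for a positive intercept or flat bottom. Each detection limit will be 3.3 times the standard deviation of matching blank ratios, divided by the slope, and checked with repeated low injections. Fragility becomes my suspect only if those blanks are empty.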